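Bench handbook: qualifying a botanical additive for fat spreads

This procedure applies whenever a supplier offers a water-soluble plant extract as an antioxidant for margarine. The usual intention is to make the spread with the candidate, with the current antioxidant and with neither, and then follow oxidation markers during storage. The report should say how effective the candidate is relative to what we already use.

Three unadjusted batches risk reporting a pH difference as antioxidant strength. About 0.2% of a commercial green tea extract lowers the water phase of milk-free margarine from nearly pH 8 to a little above 4, although catechins are very weak acids.

1. Read the specification, but treat each new extract or lot as having an unknown pH, because the named active does not predict it.

2. Dissolve it in the recipe's own water phase at working strength, and measure against that phase alone, because buffering determines the shift. For 0.2% extract and 20% water, use 10 g/L.

3. Adjust the reference antioxidant batch and an extra blank to that pH. This is the essential step, since acidity affects catechin stability and metal solubility.

4. Recover water from every finished batch identically, so that readings are comparable. Heat a full 0.25 L beaker at 80 °C for two hours, pipette off the water, and read it at room temperature with a glass electrode calibrated at pH 4.01 and 7.

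5. Rank the candidate against the adjusted reference and blank, and state their pH in the report.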